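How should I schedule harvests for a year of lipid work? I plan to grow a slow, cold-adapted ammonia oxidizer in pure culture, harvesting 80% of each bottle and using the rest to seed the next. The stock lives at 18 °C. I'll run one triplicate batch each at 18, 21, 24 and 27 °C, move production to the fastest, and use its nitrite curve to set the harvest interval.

Your calendar assumes that a rate measured just after a change of conditions will last indefinitely. Cells can perform well for a while under conditions that they can't endure, probably because harm accumulates over generations. A 20% inoculum allows only about 2.3 doublings, so one batch gives little time for that to show.

In this kind of organism, the temperature that wins the first batch can be slower in the second and slower again in the third. Your interval could then be too short, with each harvest smaller than the last and seeding a weaker successor.

Base the schedule on the fastest temperature whose rate is stable over at least three passages. Carry the apparent winner, its neighbours and an 18 °C control in triplicate, always transferring 20% at the same nitrite concentration, say 650 µM from 1 mM ammonium. Plot the exponential slope of ln(nitrite) against passage number, and reject temperatures where rate or final nitrite keeps falling relative to the control. Allow months for this, or about a year if you add cold temperatures, and then calculate the harvest interval from the settled rate.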